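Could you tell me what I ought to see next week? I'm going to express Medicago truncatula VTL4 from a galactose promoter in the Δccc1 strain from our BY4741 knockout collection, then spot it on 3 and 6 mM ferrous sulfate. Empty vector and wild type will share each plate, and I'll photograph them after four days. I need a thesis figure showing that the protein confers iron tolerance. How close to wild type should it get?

Your knockout comes from BY4741, and VTL4 shows no rescue in that background. Expect its spots to resemble the empty vector, even with a perfectly good construct. VTL4 does rescue the same deletion in DY150, a W303 derivative, as does VTL8. There you should expect growth between the empty-vector mutant and wild type.

Request DY150 Δccc1 and its parent today. Use pYES2 for VTL4, keep your two controls, and add Arabidopsis VIT1, plus VTL8 if you can get it. Prepare synthetic galactose plates without uracil, containing either no added iron or 5 mM FeSO4, and spot the cultures in fivefold steps. Your evidence will be VTL4 growing further down the series than the empty-vector mutant on iron, with similar growth on the plain plate.

If DY150 proves unobtainable, the first thing to try is deleting CCC1 in another W303 strain, confirming that VTL4 or VTL8 rescues it before you trust any negative there.

Postpone next week's plates and plan the thesis figure around DY150.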